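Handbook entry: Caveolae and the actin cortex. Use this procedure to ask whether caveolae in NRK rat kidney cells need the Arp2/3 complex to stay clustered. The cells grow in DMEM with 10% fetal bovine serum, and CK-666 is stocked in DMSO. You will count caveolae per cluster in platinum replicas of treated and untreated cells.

1. Hold attached cells in DMEM with 0.1% serum for about 18 hours, because abundant branched actin can survive CK-666 in 2–10% serum.
2. Give 200 µM CK-666 for 4 hours in L-15 with 0.1% serum.
3. Starve DMSO controls identically, to isolate the drug's effect.
4. Score the fraction of caveolae touching branched actin in both groups. The regimen's strong, incomplete inhibition is known at clathrin lattices in PtK2, U2OS and HeLa cells, so it needs confirming here.
5. Interpret unchanged clustering only once branches are largely gone.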